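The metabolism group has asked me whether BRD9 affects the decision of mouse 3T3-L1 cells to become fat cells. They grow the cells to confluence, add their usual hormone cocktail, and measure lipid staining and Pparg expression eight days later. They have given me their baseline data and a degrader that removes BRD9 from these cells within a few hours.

I will start the degrader a day before the cocktail and confirm that BRD9 is gone before inducing. With simultaneous addition, lingering protein or unchanged chromatin could carry cells through the first response and make BRD9 look dispensable.

That arm stays on compound throughout, beside vehicle. Other wells will start on days 0, 1, 2 or 3 and continue, while pretreated wells will be washed out on those days, with recovery blots. Together they should bracket the sensitive period. My lead time comes from BRG1 in neural induction, so I will also try two days and check that cells remain healthy and undifferentiated.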